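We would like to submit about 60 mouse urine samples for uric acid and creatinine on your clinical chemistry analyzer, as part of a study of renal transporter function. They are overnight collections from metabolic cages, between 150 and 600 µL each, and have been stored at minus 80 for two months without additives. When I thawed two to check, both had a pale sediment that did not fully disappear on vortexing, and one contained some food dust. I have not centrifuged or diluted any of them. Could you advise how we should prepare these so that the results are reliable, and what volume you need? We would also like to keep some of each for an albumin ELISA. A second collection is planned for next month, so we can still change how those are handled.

Your samples should be usable, but please don't centrifuge them yet. The sediment may contain urate that precipitated in the cold, so removing it would give falsely low results.

Thaw each sample, warm it to 37°C for ten minutes, and mix well. While it is evenly suspended, transfer 50 µL into 450 µL of 10 mM NaOH to dissolve the urate. Check that the pH is above 8, then spin at 10,000 g for five minutes to remove food and insoluble phosphates. Submit the supernatant that day, marked with the dilution, because urate degrades in alkali.

Spin the remaining untreated urine, send 30 µL for creatinine, preferably measured enzymatically, and freeze two 25 µL aliquots for albumin. This fits even your smallest samples. Start with the two you thawed, so we can check that tenfold and twentyfold dilutions are in range and agree. Flag any containing food, which can distort the results.

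Next month, collect under mineral oil or into chilled tubes to limit evaporation, clean the feeders and separators, and record total volume and collection time so you can calculate excretion rates. Mix and aliquot before freezing, keeping the albumin portion free of alkali. Take matching plasma too, since fractional urate excretion says more about renal transport than urine alone.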